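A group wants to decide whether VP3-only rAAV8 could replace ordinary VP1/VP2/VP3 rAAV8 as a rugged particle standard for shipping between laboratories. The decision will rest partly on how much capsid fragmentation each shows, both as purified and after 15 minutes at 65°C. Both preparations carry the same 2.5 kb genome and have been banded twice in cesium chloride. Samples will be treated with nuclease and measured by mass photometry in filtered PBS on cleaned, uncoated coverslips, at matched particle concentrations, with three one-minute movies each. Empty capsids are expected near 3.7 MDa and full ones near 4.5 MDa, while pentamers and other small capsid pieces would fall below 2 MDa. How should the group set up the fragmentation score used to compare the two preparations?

The obvious score is the fraction of events below 2 MDa, so consider what produces such an event. One broken capsid could yield twelve pentamers of about 300 kDa. If one capsid in a hundred broke that way, fragments would make up about eleven percent of particles, and their faster diffusion would raise their share of landings further. Weighting by mass removes much of that exaggeration.

Nuclease and digested DNA should mostly fall below a cutoff near 200 kDa. Filtered buffer should contribute little, and double banding should remove most free contaminants. Genome release merely moves a capsid from 4.5 to 3.7 MDa, so counting both peaks as intact handles that.

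The glass needs more thought. Mass photometry detects changes between successive groups of frames and assumes that a particle lands and stays still. An intact capsid that touches briefly, rocks or slides can give partial signals that are read as small masses. Suppose a movie contains a thousand proper landings. Just five restless capsids, each generating one false event per second, could add three hundred apparent fragments. At 500 kDa apiece, they would mimic nearly four percent breakage even after mass weighting.

That error need not cancel between preparations. VP3-only particles lack the VP1 and VP2 extensions, which can become exposed on heating and may change adhesion. Matched concentrations and triplicate movies would simply reproduce such a bias. Fortunately, movement tends to leave repeated events near one location and negative signals mirroring the positive ones, whereas a fragment that sticks gives one positive step.

I would score the summed mass of stable, isolated landings between 0.2 and 2 MDa, divided by that sum plus 3.7 MDa for each intact capsid, reporting unheated and heated values separately. Exclude spatially repeated events and paired arrivals and departures by identical rules throughout. Before comparing preparations, inspect the negative-mass histogram for all four conditions, and withhold a fragmentation ranking wherever the small positive signal is largely mirrored. Unequal sticking is only a risk here, but I am confident that it could be large enough to reverse a ranking based on raw counts.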